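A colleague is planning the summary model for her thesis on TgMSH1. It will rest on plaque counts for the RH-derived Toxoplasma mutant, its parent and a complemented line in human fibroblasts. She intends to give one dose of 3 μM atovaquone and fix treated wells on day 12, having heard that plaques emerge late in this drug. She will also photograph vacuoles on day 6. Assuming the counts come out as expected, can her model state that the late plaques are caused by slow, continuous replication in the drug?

She can offer that as the probable cause, but a flat statement would outrun her design, since parasites that paused until the single dose decayed would also give late plaques. Healthy vacuoles on day 6 would fit slow growth without showing that division continues.

The effect itself needs no qualification. Neither mutant nor parent forms plaques by days 5–7, so a standard assay makes them look alike. By day 12, the mutant reaches about two-thirds of its drug-free count and the parent about one-sixth. Her endpoint is right. She should fix treated wells together, fix separate solvent plates while countable, and compare strains using 100 × drug plaques / solvent plaques.

To firm up the model, she can run the single dose alongside regularly refreshed drug and a control refed with equally aged drug medium. Plaques despite fresh drug would support growth under sustained exposure, while plaques only in the other arms would point to regrowth after decay.

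For the present design, she should write, "The mutant survives atovaquone better than its parent, with late plaques that most likely reflect slow replication."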